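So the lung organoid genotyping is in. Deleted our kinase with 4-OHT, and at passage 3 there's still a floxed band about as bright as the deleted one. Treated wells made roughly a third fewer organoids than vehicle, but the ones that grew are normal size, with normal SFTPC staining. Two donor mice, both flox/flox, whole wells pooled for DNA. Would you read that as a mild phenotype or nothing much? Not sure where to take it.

I wouldn't call it either yet. With that much floxed allele left, the normal organoids may be escapers, and the missing third could reflect a strong requirement for the kinase.

1. Incomplete deletion, possibly with selection against null cells, is my best bet. Collect DNA about three days after treatment and at each passage, and measure the floxed exon by qPCR, since band brightness favors the shorter product. A rising floxed fraction means selection, while a steady one suggests inefficient deletion. Stromal feeders or carried-over stroma could also supply that band if they come from floxed mice.
2. Toxicity from 4-OHT or Cre could explain the lower count. Treat both Cre-negative and Cre-only cultures alongside, and lower the dose if either suffers.
3. The kinase may really be dispensable once organoids form. That needs you to find normal organoids that lack the protein.

The quickest test is to pick about 20 organoids from your current wells and genotype them individually, staining others for the kinase if you can. Healthy, fully deleted organoids support a mild phenotype, whereas finding only floxed or mixed ones points to escape.

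For the repeat, treat freshly dissociated cells with 0.5 to 1 µM 4-OHT for 48 hours, plate equal viable numbers, and score formation in that first passage, using at least three donors. If deletion stays poor, use adenoviral Cre-GFP and sort.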